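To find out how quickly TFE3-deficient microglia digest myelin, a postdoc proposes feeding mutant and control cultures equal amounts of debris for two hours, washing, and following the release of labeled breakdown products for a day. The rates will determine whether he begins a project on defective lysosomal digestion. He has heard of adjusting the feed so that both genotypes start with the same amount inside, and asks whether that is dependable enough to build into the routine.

Without a measurement of the starting load, this assay can report slow digestion in cells that digest normally. A culture containing half as much myelin can release half as much product per hour while breaking down the same fraction.

There is grounds for checking. Mouse fibroblasts lacking both TFEB and TFE3 can accumulate less dextran and gain less cholesterol from a lipid treatment. That finding belongs to one pair of lines, and laboratories have not all obtained the same uptake results. Microglia lacking only TFE3 might load perfectly well.

Adjusting the feed is worth attempting if they do not, but success is not assured, since mutant loading could level off below the control range. I suggest this sequence.

1. At the end of feeding, remove surface-bound debris and measure myelin cargo as fed minus vehicle content per milligram of cell protein. Use a label that is insensitive to pH.
2. Assess dextran accumulation in parallel, but rely on the myelin value. A fluid-phase tracer need not track phagocytic cargo.
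3. If starting loads agree, retain equal feeding.
4. If mutants contain less, cross several debris concentrations with several feeding times, including larger amounts for the mutants and vehicle controls throughout. Favor short feeds, as digestion begins during loading.
5. Choose conditions with equal starting loads, ideally low, middle and high. Follow both product release and remaining cargo, and compare the fraction digested over time. Merely dividing by unequal starting loads is less reliable, because digestion can saturate.
6. If the ranges never meet, try presenting the myelin by another route, or loading before rapid TFE3 depletion. Until they meet, the effect on digestion remains an open question.

Equal feeding is still appropriate for measuring overall myelin disposal, ingestion included. His proposed project concerns digestion specifically, so he should run the loading pilot first and commit only if mutants are slower from the same starting load.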